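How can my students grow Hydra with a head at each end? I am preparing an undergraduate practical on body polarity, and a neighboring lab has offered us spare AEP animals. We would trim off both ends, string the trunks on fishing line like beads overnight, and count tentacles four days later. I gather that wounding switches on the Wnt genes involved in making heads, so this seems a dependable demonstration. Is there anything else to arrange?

Ask for Basel or 105 instead, and have students cut off the oral half after 12 hours on the line. AEP switches on Wnt genes just as those strains do, yet fails to make ectopic heads after impalement. The extra cut matters because the regenerating mouth end otherwise blocks head formation at the foot end, even in a suitable strain. Keep the aboral pieces and score them on day four. Rehearse with Basel and the donated animals before class, since AEP's failure with lengthwise threading is inferred from limited evidence on crosswise wounds.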